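Trypanosome parasites grown in serum and fed carbon-13 acetate show label in their sterols but apparently none in their fatty acids. Similar amounts enter both. The new fatty acids are probably lost in a much larger stock, partly scavenged from the serum.

The Canadian FRAX fracture calculator asks only whether a patient has broken a bone before. People with several old fractures get the same allowance as people with one, so their risk is understated. Each method lets a distinctive fraction disappear into a larger, ordinary one.

Users bring us questions like this one.

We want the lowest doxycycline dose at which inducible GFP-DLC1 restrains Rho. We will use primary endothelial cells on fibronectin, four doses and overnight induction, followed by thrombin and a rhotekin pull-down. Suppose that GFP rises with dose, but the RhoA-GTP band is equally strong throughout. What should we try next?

Lysis merges compartments that needn't respond alike, and those that carry on normally can conceal one that has shut down. Here the basal membrane is the distinctive fraction, and the rest of the cell is the large stock. You could discard a good construct, or raise the dose needlessly. Fracture estimates can be repaired with a multiplier, but there is no such factor for your blot.

Book our total internal reflection fluorescence (TIRF) microscope. Endothelial DLC1 can abolish the basal Rho response to thrombin while total RhoA-GTP stays undiminished. Repeat the dose series on coated glass with dT-2xrGBD, which relocates to endogenous active Rho, including GFP-only and catalytically dead controls. Record every 10 seconds for 3 minutes before thrombin and 12 afterwards, and normalise each cell to its own baseline. Take the lowest dose that reproducibly suppresses the rise at 2 minutes while both controls respond.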